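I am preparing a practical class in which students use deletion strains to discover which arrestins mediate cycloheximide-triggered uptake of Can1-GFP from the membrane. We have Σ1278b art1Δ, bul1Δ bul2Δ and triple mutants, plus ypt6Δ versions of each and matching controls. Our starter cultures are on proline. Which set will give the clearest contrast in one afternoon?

**Accepted answer:** Expect neither to work on proline, where cycloheximide internalises Can1 even in triple mutants, with or without Ypt6. Data on this are sparse, so rehearse both media beforehand.

Regrow your YPT6 set on 10 mM ammonium sulfate alone, omitting arginine, lysine and histidine because substrates can engage Art1. Add 50 µg/mL cycloheximide, which still boosts TORC1, and wait three hours. Compared with untreated cells, the rim-to-interior intensity ratio should fall unless Bul1/2 are absent.

To keep your proline cultures, take the recycling-defective ypt6Δ set and replace cycloheximide with ammonium.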